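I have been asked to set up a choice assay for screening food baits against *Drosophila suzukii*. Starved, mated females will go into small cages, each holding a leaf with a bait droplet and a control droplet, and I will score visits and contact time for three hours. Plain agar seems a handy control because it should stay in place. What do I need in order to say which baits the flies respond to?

My verdict will depend on the control, and I can't treat agar as water that lasts longer. On leaves in the laboratory, these females go to plain agar at least five times as often as to water and stay on it over ten times as long in total. A real food could look unremarkable beside it. That behavior is only established for one strain, so I need to measure both blanks with mine.

First I'll leave agar droplets in a cage without flies to see that they hold their shape for three hours. I'll start at 12%, since weaker gels might not draw the same response. Every droplet will be 20 µl, and I'll top up the water, which otherwise disappears in 60–90 minutes.

Next I'll confirm that I can detect a known preference, using winter morphs with yeast against agar. Passing tells me only that strong preferences show up.

Then comes the essential part. I'll run about eight arenas each of bait against agar, bait against topped-up water, and agar against topped-up water. The last tells me whether my blanks differ. I mustn't subtract its counts from the others, because traffic to agar changes with its neighbor.

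Why would a hungry fly bother with plain agar? The cause isn't known. She may investigate any lasting, moist, visible droplet, or agar may have a taste or smell. Evaporation may not account for it, as there are unquantified hints of a similar gap before the water dries.

I can choose without settling that. If the blanks draw similar responses, I'll keep replenished water. If agar wins and changes my verdict on a bait, I'll report that bait against both and try an inert bead to see whether any object gets the same attention.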